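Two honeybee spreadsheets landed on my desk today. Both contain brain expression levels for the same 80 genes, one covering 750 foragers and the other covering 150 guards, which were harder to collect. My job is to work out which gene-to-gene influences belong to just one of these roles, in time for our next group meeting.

I should bootstrap both groups at full size to find forager-only edges, and shrink the forager set only when looking for guard-only edges.

That means three batches of causal graphs. Batch A uses repeated draws of 750 foragers with replacement. Batch B uses 150 guards with replacement. Batch C uses 150 foragers without replacement. After calculating how frequently each edge occurs per batch, I'll order forager candidates by fA − fB and guard candidates by fB − fC.

Why bother? With just one graph per role, foragers would be credited with faint edges that guards also have. Yet evening up the numbers everywhere would generally sacrifice too many true forager edges to be worthwhile. Guard edges escape that sacrifice, because their batch stays the same while the competing frequency tends to drop. Their AUROC should be at least about as good, though precision may not benefit.

My bees may not resemble the sparse linear networks behind this advice. Before the meeting, I'll test both rankings on synthetic data of these sizes and pick thresholds there.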